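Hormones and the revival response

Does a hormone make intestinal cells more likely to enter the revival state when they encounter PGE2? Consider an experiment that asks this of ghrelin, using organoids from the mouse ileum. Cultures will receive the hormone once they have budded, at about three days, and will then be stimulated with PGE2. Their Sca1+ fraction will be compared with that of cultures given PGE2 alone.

A negative result here would not rule ghrelin out. Melatonin, at 500 µM, enhances this response when added on Day 1 but not Day 3, possibly because it merely sustains early YAP activity. PGE2 works at both ages, so its success cannot expose the miss. Ghrelin's timing has to be tested. Pretreat on Day 1, stimulate with 500 nM PGE2, and include a melatonin reference and age-matched vehicle and single-treatment controls. Call ghrelin an enhancer if the combination raises the Sca1+ fraction by more than the separate effects summed.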